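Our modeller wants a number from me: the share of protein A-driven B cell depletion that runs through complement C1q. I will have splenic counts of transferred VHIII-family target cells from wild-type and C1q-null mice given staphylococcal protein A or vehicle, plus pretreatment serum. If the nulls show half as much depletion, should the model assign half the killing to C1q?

Before subtracting anything, I need immunoassays of those sera for IgG subclasses, total IgG and protein A-binding IgG. Protein A works through IgG, and equal amounts of different mouse subclasses give anything from no detectable effect to full depletion. In C1q-null mice, human IgG makes up the whole deficit, so my "C1q share" could vanish just by changing the antibodies.

Matching sera would send me to C1q add-back or acute blockade. With mismatched sera, I'll repeat both genotypes with and without human polyclonal IgG, giving 1 mg intraperitoneally 24 hours before the cells. Monoclonal VHIII-family IgG2a is out, as it can make protein A quickly lethal. Each combination gets its own controls for 1 − (treated recovery / mean vehicle recovery). A lingering gap again means add-back or blockade.

A closed gap wouldn't justify entering zero. It shows that C1q is unnecessary with that IgG, which could be concealing a real contribution. To look for one, I'd start with pooled wild-type mouse IgG and a submaximal protein A dose, though that remedy is unproven. I'll ask the modeller to leave the parameter open while I run the sera.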